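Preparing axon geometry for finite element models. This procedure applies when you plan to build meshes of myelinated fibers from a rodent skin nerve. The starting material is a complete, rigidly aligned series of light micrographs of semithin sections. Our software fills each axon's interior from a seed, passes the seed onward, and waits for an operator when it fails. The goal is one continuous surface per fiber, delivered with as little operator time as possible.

1. Size the axons on one section. Measure each inner area without the myelin and convert it with d = 2√(area/π). Note whether most fall below about 4 µm, which is 12.57 µm². Small axons account for most interruptions, although the trend is gradual and this value is only a guide.

2. If most are small, load the entire series. This choice matters most, even if the mesh will need far fewer contours. In rat cutaneous nerve at 2.6 pixels/µm, moving from 0.8 to 1.6 µm steps adds about a third to total interruptions, and moving to 2.4 µm adds nearly half. The rise in failures per image outweighs the saving in images. Wider gaps probably let profiles shift or deform enough for seeds to miss narrow interiors. With the series already photographed, there is also no microscope time to recover.

3. If most are large, compare spacings before committing, because large axons tolerate gaps better. Follow one representative set through about 25 µm using all sections, then alternate sections, then every third. Record total interruptions, identity swaps and working time, and take the quickest option that keeps the paths intact.

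4. Reserve operator time. A complete series still needs corrections. For small axons at 0.8 µm, start from an allowance of axons × images / 20, and adjust it to your own nerve as the run proceeds.

5. Inspect every path, including those that ran without a pause. Look for jumps into neighboring axons and for pale spaces between sheaths filled as though they were axons. These errors can escape the interruption count, and a mesh built on either would describe a fiber that does not exist.

6. Mesh the inspected paths. If the model needs fewer contours, remove them at this stage. For mostly small fibers, keep every section until tracing is finished.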